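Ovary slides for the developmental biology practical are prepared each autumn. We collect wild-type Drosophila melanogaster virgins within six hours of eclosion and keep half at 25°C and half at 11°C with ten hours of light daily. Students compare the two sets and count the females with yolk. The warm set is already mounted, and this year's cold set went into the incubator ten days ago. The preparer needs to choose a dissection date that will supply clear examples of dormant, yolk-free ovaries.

Slides made today could show yolk in roughly half the supposedly dormant females. Yolk appears at 1–2 weeks, becomes rarest near three, and returns in about half by 6–9 weeks without rewarming.

1. Provisionally book dissection for week 3, because deep arrest is temporary.
2. Score forty spare females at each of weeks 2, 3 and 4, counting any chamber at stage 8 or beyond as positive. The timing comes from one laboratory, so our stock needs checking.
3. Fix ovaries on all three dates and mount the least yolky batch, since waiting longer may lose the window.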